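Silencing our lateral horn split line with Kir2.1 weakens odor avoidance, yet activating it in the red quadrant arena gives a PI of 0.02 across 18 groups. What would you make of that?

I wouldn't call 0.02 a null until you've compared it with empty split > CsChrimson. Split controls can be attracted to red light even when empty GAL4 controls aren't, so if yours scores, say, +0.2, your line is driving relative avoidance, which fits the silencing. The offset may vary with stocks and lighting, so measure it: cross an empty split with matching landing sites to the same effector stock, run it interleaved with your line on the same retinal food, and test the difference. Eighteen groups each is plenty.

If the control also sits near zero, my best bet is that these cells contribute to avoidance but can't drive it alone. That is plausible in the lateral horn, where a cell type may act only alongside others, or when odor and airflow are present. Fill all four quadrants with a weakly aversive concentration of your odor and light two. Include an air-only condition and empty split controls. Avoidance relative to controls only in odor would support a context-dependent role.

If that is also flat, I'd check two things:

- The stimulation may be ineffective. Confirm CsChrimson expression, feed 0.4 mM retinal for three to five days in the dark, and try three intensities over a tenfold range alongside a known aversive line.
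- The Kir2.1 effect may be developmental or motor. Check walking speed, then silence acutely with GtACR1 or Shibire(ts). Gal80ts won't help with a p65-based split, which lacks the domain Gal80 binds.

Meanwhile, look at speed and turning at light onset and quadrant borders in your existing videos, since PI can miss stopping or brief turns. If acute silencing holds and activation still closely matches the empty split, report the cells as required for full avoidance but not sufficient in this assay.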